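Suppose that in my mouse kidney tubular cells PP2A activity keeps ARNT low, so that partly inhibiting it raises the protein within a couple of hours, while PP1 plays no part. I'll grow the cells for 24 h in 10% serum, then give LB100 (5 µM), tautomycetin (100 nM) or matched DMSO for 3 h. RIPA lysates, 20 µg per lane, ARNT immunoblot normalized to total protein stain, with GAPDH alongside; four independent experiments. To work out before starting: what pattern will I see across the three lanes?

The ARNT band reports how much antibody-reactive protein is extracted and transferred, relative to the total protein in the lane. Under the stated supposition, LB100 at 5 µM is a reasonable dose for partial PP2A inhibition, and 3 h allows time for a rise that takes about two. Tautomycetin prefers PP1, and 100 nM outside the cells should leave PP2A largely active. If PP2A had no influence on ARNT, all three lanes should look alike.

Toxicity could in principle imitate or hide the response, since strong phosphatase inhibition makes cells round up, detach and die. To change the pattern, however, it would have to degrade ARNT or substantially alter the protein composition of the surviving cells within 3 h. Simply losing some cells would do little, because equal protein is loaded. These are modest, brief exposures, and LB100 killing at such doses generally develops over a day or more. A look at the monolayers before lysis, together with comparable protein yields, is an adequate check.

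Extraction is the other possible source of a false difference. ARNT is largely nuclear, so a phosphorylation-dependent change in chromatin binding could alter how much stays in the pellet. That would require a sizeable pool resistant to RIPA, which normally extracts such transcription factors well. With identical lysis and brief sonication, it is unlikely to matter.

The expected pattern is therefore a baseline ARNT band near 90 kDa with DMSO, a stronger band with LB100, and a band close to baseline with tautomycetin. Total protein and GAPDH should be similar across the lanes. The supposition fixes the direction of the change but not its size. The unchanged tautomycetin lane will be consistent with PP1 playing no part, although it does not itself demonstrate that PP1 was inhibited.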